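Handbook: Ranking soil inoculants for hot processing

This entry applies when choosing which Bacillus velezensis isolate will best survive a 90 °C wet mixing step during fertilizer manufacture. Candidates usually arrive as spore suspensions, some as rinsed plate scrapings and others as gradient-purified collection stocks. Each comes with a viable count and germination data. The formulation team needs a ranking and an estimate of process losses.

1. Regrow and clean all candidates alike. Lightly washed spores, above all those from plates, tolerate wet heat better than purified spores of the same harvest. Testing stocks as received could simply select the dirtiest.

2. Record the cleanup and check for debris microscopically. Agreement in germination, core water or calcium dipicolinate is no substitute, because purification can lower resistance without altering them.

3. Equalize counts, refrigeration and preheating, since these could also distort the ranking.

4. Follow survival at 90 °C in the mixing liquid and plot the log10 surviving fraction against time. Compare times to a fixed reduction directly, because a single slope misrepresents a bent curve.

5. Measure process losses at the purity used in manufacture. Figures from crude spores may overstate how much of a cleaner product survives, and no general correction is available.

6. If purity may change, test crude and purified halves of at least two independent harvests. The evidence comes from a few strains of other Bacillus species, so the size of any gap here must be checked.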